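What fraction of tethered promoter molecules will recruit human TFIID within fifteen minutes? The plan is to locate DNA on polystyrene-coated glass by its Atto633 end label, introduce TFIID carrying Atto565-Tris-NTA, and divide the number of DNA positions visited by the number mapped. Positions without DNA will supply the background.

A mapped position contains surface, DNA and dye, so its arrivals are the sum of three terms: surface events + DNA events + dye events. An empty position supplies only the first. Subtraction therefore leaves DNA events + dye events, and since Atto633 appears to attract this labeled TFIID, the recruited fraction can be inflated.

The dye is needed only for mapping. Build a unique restriction site into the labeled primer and anchor the opposite end. Map, digest, wash, and then add TFIID. Calculate the fraction from visits to the saved positions.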